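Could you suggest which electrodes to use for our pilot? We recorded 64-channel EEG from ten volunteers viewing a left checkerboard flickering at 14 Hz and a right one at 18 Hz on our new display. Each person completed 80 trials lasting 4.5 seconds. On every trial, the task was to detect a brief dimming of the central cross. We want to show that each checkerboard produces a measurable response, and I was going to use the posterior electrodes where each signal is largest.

Go ahead with the peak electrodes. They can mislead when you compare attending to a stimulus with ignoring it, because that difference may lie away from the response maximum, even in the other hemisphere. Your volunteers always attended the cross, and you are asking only whether the responses exist. The strongest sites suit that question.

Drop the first 0.5 seconds of each trial, then detrend and Fourier transform the remaining four seconds, which hold whole cycles of both frequencies. At each electrode, calculate evoked power as |mean(F)|², where F contains the trials' complex coefficients at the frequency of interest.

For each checkerboard, use the odd-numbered trials to pick a few posterior electrodes with the most power. Expect them to lie mostly opposite the stimulus. Then use the even-numbered trials to compare power at the tag with the average of nearby frequency bins at those sites, so that selection cannot inflate the result. Plot the spectra and scalp maps. A narrow peak at each tag, consistently above the surrounding bins across volunteers, is the evidence you need.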